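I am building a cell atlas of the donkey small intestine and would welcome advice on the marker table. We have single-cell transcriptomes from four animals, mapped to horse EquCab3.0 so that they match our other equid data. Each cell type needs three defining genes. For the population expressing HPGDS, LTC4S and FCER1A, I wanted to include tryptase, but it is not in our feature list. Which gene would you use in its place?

You may not need a replacement. The horse annotation appears to file tryptase under RET, so donkey reads would inherit that name and escape a symbol search.

Sort this population's genes by enrichment and examine any that seem out of character, starting with RET. Translate the annotated coding sequence and compare it with human TPSAB1 and TPSB2. A closely matching protein of roughly 275 residues with an intact histidine, aspartate and serine triad supports tryptase, since the real kinase is four times longer. If yours passes, enter it as tryptase and footnote the reference's symbol.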